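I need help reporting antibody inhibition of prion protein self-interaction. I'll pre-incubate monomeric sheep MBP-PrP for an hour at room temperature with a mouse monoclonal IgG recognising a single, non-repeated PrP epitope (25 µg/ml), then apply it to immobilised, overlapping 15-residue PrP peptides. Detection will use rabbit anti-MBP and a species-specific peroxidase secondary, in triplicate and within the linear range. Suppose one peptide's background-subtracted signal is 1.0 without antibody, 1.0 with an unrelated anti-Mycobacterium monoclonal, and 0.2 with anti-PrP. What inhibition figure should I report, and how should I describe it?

Report 80% inhibition, calculated as (1 − 0.2/1.0) × 100, with the variation among your triplicates. You could write: "Pre-incubation with anti-PrP IgG at 25 µg/ml reduced MBP-PrP binding to this peptide by 80%, whereas an unrelated monoclonal had no effect."

The signals are background-subtracted and within the linear range, so that calculation is appropriate. The unrelated antibody argues against a general IgG effect. Interference with detection is unlikely, because you detect the separate MBP tag and the secondary does not recognise mouse IgG. Since an IgG is large enough to cover neighbouring surfaces, describe this as blocking the interaction without claiming that its epitope is the contact site.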